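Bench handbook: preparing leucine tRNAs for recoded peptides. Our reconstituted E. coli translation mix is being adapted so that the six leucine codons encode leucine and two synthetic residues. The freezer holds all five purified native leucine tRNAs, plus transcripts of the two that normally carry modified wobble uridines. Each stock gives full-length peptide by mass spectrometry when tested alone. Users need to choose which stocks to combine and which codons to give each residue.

1. Transcribe all five tRNAs. Replacing only the two broad readers leaves stronger native competitors that can take a transcript's codon despite a mismatch.
2. Use hyperaccurate S12 ribosomes as well. They reject third-position G:A pairs (anticodon base first) but admit C:A, so they cannot replace step 1.
3. Charge each tRNA separately with a different leucine isotopologue, so that mass identifies the reader. Confirm equal charged amounts by derivatization, nuclease P1 digestion and mass spectrometry.
4. Translate one reporter per codon with about 5 µM of each tRNA for 30 minutes at 37 °C. Omit free leucine and its synthetase to prevent recharging.
5. Subtract natural isotope overlap for peptides within four daltons, then divide each intensity by the competitors' total. Inspect A-ending codons closely, because they are especially vulnerable.
6. Give codons to their dominant readers and verify the product mass from a combined template, since clean splitting is not guaranteed.
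7. Retest with the synthetic residues, which can shift the balance. Start at 10–15 µM per tRNA and raise losers toward 30 µM.

Evidence on mixed native and transcript sets is thin, so measure any you intend to use.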